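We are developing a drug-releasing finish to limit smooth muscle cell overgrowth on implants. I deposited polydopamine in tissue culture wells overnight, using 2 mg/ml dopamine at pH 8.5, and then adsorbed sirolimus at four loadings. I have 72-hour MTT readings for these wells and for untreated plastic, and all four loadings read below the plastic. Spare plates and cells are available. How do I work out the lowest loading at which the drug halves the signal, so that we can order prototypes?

You need wells with polydopamine and no drug before choosing a loading. On plastic that already supports growth, this coating can increase attachment while slowing division. Expect its signal to exceed the plastic's for roughly 12 hours and then drop below it over 24–72 hours, because fewer cells accumulate with similar activity per cell. Using plastic as the reference would credit that loss to sirolimus, and you could choose too little drug.

1. Repeat the run with bare plastic, polydopamine taken through the loading procedure with solvent only, and the four loadings. Seed no more than about 4,000 cells per well in 96-well plates.
2. Read separate plates at 6, 24, 48 and 72 hours. Subtract cell-free blanks for each surface, and divide by same-time plastic to locate any crossover.
3. Calculate drug inhibition as 1 − (drug-loaded signal / polydopamine-only signal). Plot the 72-hour values against loading and interpolate to 0.5, extending the range if necessary. Report the effect of the whole finish against plastic separately.
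4. Estimate cell number from DNA in parallel wells and divide signal by it. A lower total with an unchanged ratio means fewer cells. Check the drug groups too, since sirolimus can alter metabolism.
5. Confirm slower division with EdU. A low MTT value alone does not demonstrate killing.
6. Expose MTT and its formazan product to cell-free coatings, and repeat the key comparison with an ATP assay. Test free polydopamine particles on cells as well, but remember that a harmless result cannot replace the coated control, because the slowing requires contact.

The coating effect comes from one laboratory, with detailed evidence in marrow stem cells, and findings elsewhere are mixed. Let your drug-free wells establish whether it occurs in your cells, and how large it is, before you order.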